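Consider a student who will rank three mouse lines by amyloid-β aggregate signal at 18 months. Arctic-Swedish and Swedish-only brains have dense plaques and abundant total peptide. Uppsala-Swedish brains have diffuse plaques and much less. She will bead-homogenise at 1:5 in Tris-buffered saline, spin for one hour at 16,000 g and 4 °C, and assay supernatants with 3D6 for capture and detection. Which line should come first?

Only part of each specimen will be measured, and the part removed is no random sample. When a procedure strips away one kind of material, specimens rich in that kind are the most distorted. A retina that loses its sparsely populated edge during dissection, for example, seems to have a higher cell density than an intact one.

The student's loss is the pellet, which should contain most plaque cores. The dense-plaque lines will therefore look poorer than their totals suggest, and a prediction from totals would point to the wrong tissue.

She should expect Uppsala-Swedish to come first. This is a particular finding about these lines at this age, probably explained by loose deposits breaking into fragments too light for the spin. It does not imply plentiful small oligomers, and at 100,000 g the same line comes last. She should divide each supernatant, ultracentrifuge one portion, and report both rankings from dilution series. Uppsala-Swedish is then the source to favour for maximum low-speed signal, and the other two for aggregates that stay soluble at high speed.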